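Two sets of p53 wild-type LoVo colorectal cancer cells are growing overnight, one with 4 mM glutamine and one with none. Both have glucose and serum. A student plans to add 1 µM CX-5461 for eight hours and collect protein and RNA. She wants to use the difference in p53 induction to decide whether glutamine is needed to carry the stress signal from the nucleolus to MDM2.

A p53 response requires two successive events: the drug must curtail pre-rRNA supply, and the resulting unassembled uL5 and uL18 must inhibit MDM2. Failure of either gives the same flat blot.

Glutamine withdrawal can defeat the first event. At 1 µM, pre-rRNA may barely move, although uL5 and uL18 are still synthesised. Around 10 µM can recover both depletion and p53 induction. Testing the second event therefore requires securing the first.

For each medium, define R as treated/vehicle pre-rRNA, measured by 5′ external transcribed spacer RT-qPCR, and P as treated/vehicle p53. Obtain both at 1, 5 and 10 µM. Three cases follow.

- If R ≈ 1 and P ≈ 1, the dose is probably ineffective.
- If R < 1 and P ≈ 1, a downstream block deserves investigation.
- If R < 1 and P > 1, the cells respond, and the lowest such dose is the one to use.

R also depends on RNA lifetime, so verify transcription by nascent labelling. P can also reflect topoisomerase II effects, so check γH2AX and dependence on uL5/uL18. Support for 10 µM is limited, making her own dose series decisive.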